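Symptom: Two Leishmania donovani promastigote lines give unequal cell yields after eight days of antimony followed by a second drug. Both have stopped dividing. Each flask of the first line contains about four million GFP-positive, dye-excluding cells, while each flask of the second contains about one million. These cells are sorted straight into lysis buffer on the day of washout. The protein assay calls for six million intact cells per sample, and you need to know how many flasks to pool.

Remedy: Scale the number of flasks directly from the stained-cell counts.

Such counts become misleading when they are used to predict recovery. Drug-arrested cells may keep their membranes and GFP while being unable to divide, so an experiment that needs regrown cultures requires a measured regrowth fraction for every line and schedule. Your cells go into lysis buffer on washout day. The assay needs them to be intact at that moment, which is what the dye reports, and their later ability to multiply has no bearing on the yield.

Use flasks per sample = required cells ÷ (intact cells per flask × fraction collected by the sorter), and round up. If your sorter collects 80%, the first line needs 6 ÷ (4 × 0.8), or two flasks. The second needs 6 ÷ (1 × 0.8), or eight flasks.

Use your own instrument's collection efficiency, allow a margin for variation between flasks, and pool separately for each biological replicate. Load equal cell numbers, and describe the material as membrane-intact, GFP-positive cells collected at washout.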